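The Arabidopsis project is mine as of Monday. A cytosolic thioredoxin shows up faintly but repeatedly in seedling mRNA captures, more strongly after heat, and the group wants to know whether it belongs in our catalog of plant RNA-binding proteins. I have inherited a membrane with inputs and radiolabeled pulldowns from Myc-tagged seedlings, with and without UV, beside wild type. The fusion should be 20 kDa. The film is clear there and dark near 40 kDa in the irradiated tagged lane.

Marking this negative would assume that all copies behave alike. A scarce form that binds well would also give faint capture, so I will probe this membrane for Myc and expose it long enough to see whether anything underlies the label. Any match must be absent from wild type.

If a Myc band is there without UV, attached RNA does not explain its position. If it needs UV, I will titrate RNase and consider a crosslinked partner. Neither result tells me what existed in the seedlings. Plant extracts are rich in proteases, so I will compare fresh and incubated lysates, with and without inhibitors, before writing "subpopulation". Any labeled species below 20 kDa would be especially suspect.

Each form gets its own ratio of net counts to unsaturated Myc signal, with its cellular share estimated from the input. The clear main position might only mean poor kinase access.

There is little precedent for this pattern, so I want my own test: heat should raise the minor form and its label together. Without a Myc match, a partner remains possible.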